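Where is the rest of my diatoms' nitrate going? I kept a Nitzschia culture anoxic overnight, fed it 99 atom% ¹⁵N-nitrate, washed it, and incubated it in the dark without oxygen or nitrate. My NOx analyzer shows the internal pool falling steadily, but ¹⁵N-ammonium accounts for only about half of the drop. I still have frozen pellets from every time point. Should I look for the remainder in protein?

Analyze your time-zero pellets first. Old nitrate can outlast starvation, leaving the reloaded pool only about half labeled. Your analyzer counts both isotopes, while your ammonium figure counts only ¹⁵N.

Freeze and thaw at least three replicates repeatedly, measure both ¹⁵N-nitrate and total nitrate in each extract, and take f = ¹⁵N-nitrate / total nitrate. Provided f stays constant, the true yield is the gain in excess ¹⁵N-ammonium / (f × total nitrate consumed). If f is near 0.5, unlabeled ammonium explains your gap. Pursue protein only if a shortfall survives this correction.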